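Tests that demand more than the activity being studied give false negatives. Kidney cells in a perfused chip may be dying while an injury marker in the outflow stays flat. They must also shed the marker for it to be detected, and some compounds possibly suppress that step.

Likewise, retinal neurons that survive a toxin driven by a particular gene seem not to express that gene. Some nevertheless express it, probably too weakly to make a lethal dose. Each test overlooks whatever fails its additional hurdle.

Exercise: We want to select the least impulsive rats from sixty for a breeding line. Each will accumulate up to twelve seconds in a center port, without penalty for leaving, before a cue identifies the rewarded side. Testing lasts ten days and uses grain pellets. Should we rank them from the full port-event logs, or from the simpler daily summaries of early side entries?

Solution: An entry has its own hurdle, which is following through. Breaking the hold resembles injury or gene expression, and reaching the side resembles shedding or a lethal dose. Summaries would flatter rats that repeatedly start and retreat, and we might breed them as patient.

Use the logs, and treat incomplete responses as a main measure together with entries. They are several times more plentiful and can expose differences that entries conceal, although their heritability would need testing. Count quick pre-cue withdrawals and returns without side visits, calculate both rates per trial, and favour rats low on both, especially at holds over four seconds.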